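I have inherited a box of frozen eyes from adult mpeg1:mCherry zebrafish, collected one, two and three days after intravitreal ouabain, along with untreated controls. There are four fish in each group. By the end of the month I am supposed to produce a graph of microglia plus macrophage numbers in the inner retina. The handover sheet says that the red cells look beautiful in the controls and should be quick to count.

All my lesioned eyes fall within the first 72 hours, when many apparent macrophages lack mCherry. Beautiful controls cannot reassure me, because essentially every leukocyte is labelled there. Counting red cells would flatten the response, as would requiring double labelling.

I will stain 5 µm sections for L-plastin with a far-red secondary and DAPI. In three or four non-adjacent sections per fish, I will count every intact inner retinal nucleus surrounded by L-plastin, whatever its mCherry status, and exclude engulfed pyknotic nuclei. Since the tissue swells, I will report 100 × count / length in µm along the base of the outer nuclear layer.

L-plastin marks other leukocytes too, so each day needs neighbouring sections stained for Mpx and with H&E. Rare neutrophils and mostly irregular, vacuolated, debris-filled cells would support calling these microglia plus macrophages. Otherwise I will subtract neutrophils or report total leukocytes.

The size of the reporter's shortfall is not established, so I will calculate 1 − (double-positive / L-plastin-positive cells) for each day.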